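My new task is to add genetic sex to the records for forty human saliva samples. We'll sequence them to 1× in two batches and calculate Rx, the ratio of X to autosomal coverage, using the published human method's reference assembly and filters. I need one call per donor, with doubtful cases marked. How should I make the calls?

Any ready-made threshold brings along assumptions about the material it was developed on, and can mislead when mine differs. Warnings about copper powder, for example, overpredict pesticide losses when an analyst cleans up with coarse granules instead.

Rx has its own version. Sheep mapped to Oar_v4.0 average about 0.74 for females and 0.42 for males, possibly from incomplete assembly. Human limits strand typical ewes, so cluster-based limits of 0.65 and 0.50 are the starting point there.

But that failure needs a change of species, reference or processing, and I have none. These are human reads, handled just as the rule intends. I'll use the standard cutoffs, calling XX where the lower 95% confidence bound is above 0.80 and XY where the upper bound is below 0.60, and marking anything else undetermined.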